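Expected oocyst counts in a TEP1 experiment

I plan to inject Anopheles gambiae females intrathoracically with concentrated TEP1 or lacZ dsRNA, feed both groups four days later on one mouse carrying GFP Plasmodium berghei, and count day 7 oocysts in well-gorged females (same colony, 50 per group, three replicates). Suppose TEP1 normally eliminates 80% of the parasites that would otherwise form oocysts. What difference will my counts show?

Injected dsRNA spreads through the haemolymph and silences TEP1 in the tissues that secrete it. Four days allows the circulating protein to fall substantially, and TEP1 attacks ookinetes about a day after feeding, well within the period of silencing. If only 20% of parasites normally survive it, removing it raises survival fivefold.

Residual TEP1 would shrink that ratio, but this gene responds well to injected dsRNA. As a rough illustration, if a tenth of the killing persisted, survival would be 92%, still a 4.6-fold increase. Wounding can influence parasite survival, but the lacZ group receives the same wound and RNA load and feeds on the same mouse, so the injection will not create the difference.

Expect roughly four to five times as many oocysts after TEP1 knockdown, for example 80–100 fluorescent oocysts per midgut where controls average 20. Individual counts will be widely scattered and overall loads will vary between mice, but with 50 females per group the increase should be clear in each replicate.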